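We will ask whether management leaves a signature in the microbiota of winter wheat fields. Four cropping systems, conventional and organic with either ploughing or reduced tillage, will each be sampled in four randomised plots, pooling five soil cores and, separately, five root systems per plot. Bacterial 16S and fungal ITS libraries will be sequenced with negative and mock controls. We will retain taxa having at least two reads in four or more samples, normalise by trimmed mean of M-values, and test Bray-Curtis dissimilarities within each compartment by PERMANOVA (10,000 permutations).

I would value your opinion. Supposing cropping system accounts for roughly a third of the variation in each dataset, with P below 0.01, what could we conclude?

Your test responds to whether plots under different systems differ more in relative sequence abundances than plots under the same system. If management did nothing, four groups among sixteen plots would still account for 3/15, or 20%, of the variation on average, but P would usually be unremarkable. A third corresponds to a pseudo-F of about 2 and an adjusted R² of about 17%. The permutation test already allows for that baseline, so this tempers the effect size without undermining its significance.

Could unequal scatter give the same signal? Reduced tillage, for example, might leave patchier communities than ploughing, and PERMANOVA can respond to that. The problem is most serious when group sizes are unequal, however, and yours are balanced. With identical average communities, the dispersion differences would have to be extreme to give P below 0.01, and that is an unlikely explanation for bacteria and fungi in both soil and roots. An ordination and PERMDISP will help describe the pattern: scatter alone would give clouds of different sizes around a shared centre, whereas I expect displaced centres.

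Underlying soil gradients could also make plots differ, but randomisation protects against their systematically following treatment. Pooling cores and testing compartments separately correctly leaves the plot as your replicate. If the plots were randomised within blocks, permute within those blocks.

You could reasonably conclude that cropping system changes the composition of bacterial and fungal communities in both soil and wheat roots, at this site and sampling time. Report that it accounts for about a third of the sampled Bray-Curtis variation, with the adjusted value alongside. The conclusion concerns relative abundances of the retained taxa, so it does not establish changes in biomass or function. Nor does it mean that all four systems differ from each other; to see what drives the signature, fit organic versus conventional management, tillage and their interaction.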